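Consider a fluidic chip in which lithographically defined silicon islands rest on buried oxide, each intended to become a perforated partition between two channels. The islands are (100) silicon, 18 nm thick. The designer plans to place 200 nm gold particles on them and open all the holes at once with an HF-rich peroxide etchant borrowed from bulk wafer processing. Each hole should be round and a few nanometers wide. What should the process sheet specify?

Set the peroxide to about 20 mM while keeping HF at about 19 M. A fresh mixture of 160 volumes of water, 320 of 49% HF and one of 30% H2O2 supplies both. It requires full HF precautions, as little skin contact is needed to cause death.

The description "HF-rich" is an inadequate specification for silicon this thin. A bath with 19 M HF and 155 mM peroxide fits that description, yet makes the gold plow sideways, opening slits under 10 nm wide that can extend for micrometers. Neither 80 nor 40 mM secures round holes consistently. At 20 mM, the particles come off and leave pores of roughly 4–5 nm.

Protect the backside with tape, cover the islands with etchant for 60 seconds, and rinse. Examine several micrometers at a time by SEM, where a circular undercut of 200–300 nm in the oxide reveals each pore. Some pores will retain an adjoining track. The process sheet should therefore specify the 160:320:1 bath, followed by inspection of the islands before assembly.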